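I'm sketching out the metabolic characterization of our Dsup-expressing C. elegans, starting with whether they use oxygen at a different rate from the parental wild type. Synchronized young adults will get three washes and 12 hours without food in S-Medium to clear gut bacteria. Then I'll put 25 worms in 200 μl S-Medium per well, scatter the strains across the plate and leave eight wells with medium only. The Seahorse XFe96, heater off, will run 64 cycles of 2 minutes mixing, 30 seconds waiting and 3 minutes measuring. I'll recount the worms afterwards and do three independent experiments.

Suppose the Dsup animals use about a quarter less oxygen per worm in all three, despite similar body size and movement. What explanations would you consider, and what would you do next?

Let's put the missing quarter beside the things that could produce it. Some oxygen goes to oxygenases and other nonmitochondrial enzymes, roughly 10 to 20% of the total. Even abolishing all of that would struggle to remove 25%, whereas a drop of about 30% in mitochondrial consumption would do it. So this is an unlikely main explanation.

Next we ask whether oxygen runs out. At roughly 5 pmol per minute per worm, 25 worms use about 375 pmol per measurement. The temporary chamber holds roughly 600 pmol, with more diffusing in from the plastic, and mixing replenishes it each cycle. We expect a real dip, which we can inspect in the raw traces. However, any limitation would hit the faster strain harder and shrink the gap, so it would not create our result.

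Then we look at the clock. Sixty-four cycles take almost six hours, so we are measuring animals fasted for about 12 to 18 hours, in an instrument that can warm a few degrees even with its heater off. Both strains share those conditions, and scattering them handles plate gradients. Dsup animals could exhaust their reserves sooner, but similar size and movement argue against a collapse. A gap that stays steady from the early cycles would argue against it further.

Our likeliest reading is therefore a real reduction in mitochondrial respiration in fasted Dsup adults. They could have fewer mitochondria, lower respiratory capacity, less proton leak, or lower ATP demand, for example from reduced egg production. Next we would measure maximal respiration with FCCP and the nonmitochondrial remainder with sodium azide, and include freshly washed, fed animals. Mitochondrial DNA copy number, ATP, membrane potential and embryo counts would help separate supply from demand. Finally, an independent line or Dsup knockdown would tie the effect to Dsup itself.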